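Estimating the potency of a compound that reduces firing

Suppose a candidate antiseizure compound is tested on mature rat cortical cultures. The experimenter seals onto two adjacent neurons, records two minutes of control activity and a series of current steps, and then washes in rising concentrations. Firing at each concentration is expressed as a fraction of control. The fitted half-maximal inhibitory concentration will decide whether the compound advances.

The customary practice is to take the control as soon as the seals are stable, but this can inflate the denominator of every point on the curve. The mechanical disturbance of patching sets off a calcium wave, and neighbors that join it become temporarily more excitable. If control firing is raised by a quarter, recovery alone gives 1/1.25 = 0.8, an apparent 20% inhibition. The compound then looks more potent than it is. Bath solution in the pipette offers no protection, and input resistance gives no warning.

Finish placing both pipettes, using little pressure, and let 10 minutes pass from the most recent seal or unsuccessful approach. Never allow fewer than 5. Only then record control spontaneous activity, whether cell-attached or whole-cell, followed by current steps and the first dose. Give vehicle recordings the identical schedule. Repeat experiments whose only control was taken early.

The recovery period is only loosely established, in neighboring cells in dense cultures at room temperature. Before fitting potency, confirm without drug that threshold, gain and spikes per minute are steady by your chosen starting time.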